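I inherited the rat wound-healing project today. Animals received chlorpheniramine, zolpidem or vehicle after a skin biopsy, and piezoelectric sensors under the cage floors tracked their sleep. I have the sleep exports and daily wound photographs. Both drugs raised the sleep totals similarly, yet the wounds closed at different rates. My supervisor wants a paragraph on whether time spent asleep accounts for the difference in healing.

First I need to know whether these rats really slept equally. One lying awake but sedated, breathing evenly, can fool the floor sensor, and the antihistamine may cause more of that. Adding animals would preserve the error.

I'll request EEG/EMG from a subset on vehicle and each drug, keeping our doses and schedule. The confidence intervals for between-drug differences in total and NREM sleep must exclude any substantial share of the gain. Meanwhile, I'll write that healing differed despite similar piezo estimates, and that duration remains a candidate.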